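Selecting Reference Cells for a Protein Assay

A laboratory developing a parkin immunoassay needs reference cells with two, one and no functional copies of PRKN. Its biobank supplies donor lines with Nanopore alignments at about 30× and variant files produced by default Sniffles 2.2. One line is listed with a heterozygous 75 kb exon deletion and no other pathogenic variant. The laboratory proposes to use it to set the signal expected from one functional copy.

A reference line needs a settled genotype, and one deletion call does not provide it. For events over 50 kb, Sniffles compares central with flanking depth. A heterozygous deletion should give 0.5, but the default ceiling is only about 0.66, so uneven coverage can remove a true call. One deletion may be reported while a larger one on the other allele is lost, and the supposed one-copy standard may make no functional parkin. Record it as undetermined and proceed as follows.

1. Examine depth, whatever the calls say. This is the most important step. Plot it across the gene and a few megabases on each side, widening the bins until noise in normal regions is clearly smaller than a one-copy shift. Calculate copy number as 2 × local depth / diploid baseline. Values near one, three and four suggest heterozygous deletion, duplication and triplication.

2. Call again with `--long-del-coverage 1.5 --long-dup-coverage 1.1` and compare the outputs. This can restore a discarded deletion, but each addition needs support from depth and junction reads.

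3. Evaluate large gains by depth or optical genome mapping. Relaxed filters and NGMLR realignment can both fail, and overlapping calls may be many times too long. Accept only boundaries that coincide with the depth changes.

4. Phase any two variants. MLPA cannot do this, and neighbouring deletions on opposite alleles can resemble one continuous loss. Where reads cannot link the variants, use optical mapping, aiming for over 100× coverage and a molecule N50 above 230 kb. Take breakpoints from sequencing, since optical positions can be several kilobases out.

5. Adopt the line as the one-copy standard only if the remaining exons have normal dosage and neither relaxed nor small-variant calling shows a credible second variant.

The evidence behind this procedure is limited, and gives no size cutoff, miss rate or false-positive rate. Check other callers and versions on samples with known large variants.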